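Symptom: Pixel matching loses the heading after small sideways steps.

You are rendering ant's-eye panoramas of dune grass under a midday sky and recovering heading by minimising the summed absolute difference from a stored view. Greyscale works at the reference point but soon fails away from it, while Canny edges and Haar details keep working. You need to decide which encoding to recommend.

Likely cause: Large differences between sky and grass dominate the sum, so greyscale aligns nearby outlines, which move most with displacement. Edges and Haar details already turn uniform sky into zeros, giving them a head start.

Fix:

1. Export the renderer's sky mask and confirm that it spares bright sand.
2. Zero the masked pixels in stored and current views, leaving other intensities alone. Check that this reduces contrast between sky and terrain, especially where sand meets the horizon.
3. Make this your main baseline, with raw greyscale reported beside it.
4. Run every encoding at 0.5, 1, 2 and 4°/px. Find the displacement at which 10% of locations have errors above 22.5°, then check other error thresholds.

Interpretation: At 1°/px, masking alone can bring pixels level with edges and past wavelets. Recommend an encoding over pixels only if it beats the masked version. Wavelets are likeliest to win at 0.5°/px, where distant plants retain fine detail that downsampling erases. These expectations rest on limited simulation, so let your rerun decide.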